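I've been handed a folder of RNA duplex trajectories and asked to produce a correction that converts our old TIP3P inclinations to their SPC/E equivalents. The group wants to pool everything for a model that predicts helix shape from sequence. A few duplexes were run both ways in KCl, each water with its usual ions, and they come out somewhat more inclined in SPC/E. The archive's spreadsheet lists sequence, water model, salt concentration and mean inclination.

My first thought is one offset per water, but the spreadsheet has no column for ion parameters. Those changed too. SPC/E's potassium tends to crowd the phosphates and major groove more at the same molarity, so my "water correction" could mostly be an ion correction. It would then misfire on any archived run with different ions.

I'll recover the ion files and RNA force fields first, since the latter generally matter even more. For the paired duplexes, I need both waters crossed with both ion sets, in equal boxes with equal ion numbers, plus repeats. I'll leave two pairs off each end when averaging.

My ion offset is the SPC/E-ion minus TIP3P-ion inclination, averaged over the two waters. My water offset is the matched gap minus that. If the swaps disagree beyond noise, separate offsets won't do.

I'll also count cations against the nearest RNA atom, out to the minima near 3.5 and 6.3 Å, to see whether binding follows the ions as shape does. Evidence for transfer between sequences is lacking, so I'll check that before pooling. The crossed runs stay out of training.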